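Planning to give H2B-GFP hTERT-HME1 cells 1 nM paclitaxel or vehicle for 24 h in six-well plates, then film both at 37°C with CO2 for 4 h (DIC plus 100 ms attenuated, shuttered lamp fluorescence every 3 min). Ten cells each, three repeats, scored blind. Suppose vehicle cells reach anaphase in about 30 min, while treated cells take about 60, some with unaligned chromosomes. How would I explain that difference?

The first question is whether 1 nM supplies enough drug to affect a spindle. Roughly, 2 mL of medium holds 2 pmol of paclitaxel, while 200,000 cells of 2 pL each, at 20 μM tubulin, hold 8 pmol of tubulin. Paclitaxel accumulates on microtubules over hours, so uptake of even a tenth of the dose would occupy a few percent of that tubulin. That is enough to dampen microtubule dynamics without much changing polymer mass. Uptake can partly deplete the medium, making the effective dose depend on cell density and volume, but this would alter the size of the delay and leave its explanation intact.

Illumination could also delay mitosis. However, about 80 exposures of 100 ms total only 8 seconds of attenuated light over four hours. Vehicle cells receive the same exposure and reach anaphase in a normal 30 minutes, so light is unlikely to account for a doubling.

The recording could also miss long arrests. A 240-minute window comfortably holds a 60-minute mitosis, and 3-minute sampling resolves the difference into about ten frames. Cells entering late or still arrested at the end should be recorded as unfinished, since dropping them would understate the delay.

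The likeliest explanation is that paclitaxel suppresses spindle microtubule dynamics, slowing chromosome congression and the formation of correct kinetochore attachments. Incompletely attached kinetochores keep the spindle assembly checkpoint active, restraining APC/C-Cdc20 and postponing destruction of cyclin B and securin. At this low dose, most cells eventually satisfy the checkpoint, giving a delay of about 30 minutes instead of a sustained arrest. The unaligned chromosomes fit this account, and any still unaligned at anaphase may missegregate. Checkpoint involvement is inferred from the films, and loss of the delay on Mps1 inhibition would confirm it.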